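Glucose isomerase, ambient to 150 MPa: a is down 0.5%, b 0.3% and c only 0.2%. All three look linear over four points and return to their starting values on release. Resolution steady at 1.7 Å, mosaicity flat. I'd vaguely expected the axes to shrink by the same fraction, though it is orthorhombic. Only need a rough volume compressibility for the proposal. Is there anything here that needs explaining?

No, that is normal elastic compression. Orthorhombic symmetry lets the three axes shrink independently, and they usually do, because crystal contacts and solvent channels differ along each direction. The linearity, full recovery and steady diffraction all indicate a healthy crystal.

For small changes the fractions simply add, so the volume falls by 1.0% over 150 MPa. That gives a compressibility of about 0.07 per GPa, or a bulk modulus of about 15 GPa.

For the proposal, you could write, "The unit cell volume decreases linearly and reversibly by 1.0% up to 150 MPa, corresponding to a compressibility of approximately 0.07 per GPa, with no loss of diffraction quality." Call it the crystal's compressibility, since the cell includes solvent as well as protein.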